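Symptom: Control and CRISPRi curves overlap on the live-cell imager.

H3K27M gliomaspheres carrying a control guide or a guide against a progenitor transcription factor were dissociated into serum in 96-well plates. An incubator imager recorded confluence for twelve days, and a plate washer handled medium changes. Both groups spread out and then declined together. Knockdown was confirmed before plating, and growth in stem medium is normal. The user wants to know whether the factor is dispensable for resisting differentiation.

Likely cause: The recording ended during the attachment and die-off that both groups share. Controls may form new spheres only after two to three weeks of death. In addition, tiny wells may lack the rare resistant cells, and the washer removes floating ones.

Remedy: Run for at least four to five weeks, and score floating spheres in place of confluence. Restart with serum-naive cells at one million per uncoated T25, in DMEM/F-12 with 10% FBS and no B27 or growth factors. Feed by hand without splitting, for example with twice-weekly half changes, returning suspended cells. Image weekly, checking above the attached layer. At the endpoint, multiply the mean count from ten random fields by the ratio of flask area to field area. Perform three independent runs.

For expression measurements, process the suspended and attached populations separately. Attached controls can silence the target themselves and look like knockdowns.

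If curves and counts still match: Experience is limited to a few lines, and some never regrow spheres. Verify that controls do, and that knockdown persists, before interpreting a negative result.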